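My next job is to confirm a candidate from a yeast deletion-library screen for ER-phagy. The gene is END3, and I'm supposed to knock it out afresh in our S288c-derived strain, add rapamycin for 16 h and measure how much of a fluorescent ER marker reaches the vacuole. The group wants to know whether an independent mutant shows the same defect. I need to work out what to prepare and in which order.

I should count dead cells in two fresh knockouts before committing to the overnight assay. Simply copying the screen is risky, because new end3Δ cells are too damaged to analyze after 16 h in rapamycin, and the library strain is much hardier. I can't say by how much, as the comparison is by eye and involves a lone library strain. A suppressor seems likely, but I needn't prove that to plan.

I'll check the library deletion by PCR and discard the strain if END3 is there. Then I'll compare it with the parent and both remakes at high temperature. If only the remakes are sensitive, I'll plan from them. The deciding counts come after 3 and 16 h in 200 ng/mL rapamycin.

My fallback is End3/Pan1 degron depletion with 250 μM IAA for 90 min, followed by rapamycin and Atg40-Atg11 colocalization at 3 h. I'd need vehicle, pre-rapamycin and IAA-treated wild-type controls, and a normal result wouldn't rule out a later block.

If the remakes live, I'll keep 16 h. If they die, I'll build the degrons.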